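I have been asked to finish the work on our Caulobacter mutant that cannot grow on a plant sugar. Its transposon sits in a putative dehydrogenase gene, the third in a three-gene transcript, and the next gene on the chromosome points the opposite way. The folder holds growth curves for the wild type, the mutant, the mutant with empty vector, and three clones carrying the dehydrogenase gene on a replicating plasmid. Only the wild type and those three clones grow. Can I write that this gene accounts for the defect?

What else could this plasmid have put right? Rescue becomes misleading when an insertion silences later genes in the same operon. A plasmid carrying the disrupted gene can then recombine with the chromosome and turn those genes back on, so that their contribution gets credited to the cloned one. With that arrangement, I would want downstream expression and locus structure checked in the rescued clones.

My gene is the third of three, though. The transcript ends there, and the neighbor is read from the other strand. There are no later genes for the transposon to silence or for a crossover to revive. Even if recombination repaired the locus in some cells, it would restore the very gene I am testing.

The ordinary reading therefore holds, and I have no reason to order junction primers or run downstream RT-qPCR. I will plot the curves together, point out that the vector alone has no effect, and write that loss of the dehydrogenase gene explains the failure to grow on this sugar.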